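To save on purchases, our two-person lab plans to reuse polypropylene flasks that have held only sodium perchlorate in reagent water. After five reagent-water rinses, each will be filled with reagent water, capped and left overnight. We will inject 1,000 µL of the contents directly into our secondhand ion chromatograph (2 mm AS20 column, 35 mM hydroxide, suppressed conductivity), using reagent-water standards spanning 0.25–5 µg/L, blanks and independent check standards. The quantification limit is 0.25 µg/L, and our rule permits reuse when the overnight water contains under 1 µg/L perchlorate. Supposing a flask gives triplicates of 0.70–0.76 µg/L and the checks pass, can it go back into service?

We have a highest replicate of 0.76 µg/L against a limit of 1, so the true concentration would need to be about a third higher for the flask to fail. The results are nearly three times the quantification limit, lie within the calibration range and span only 0.06 µg/L. Random scatter won't close that gap, so we need to consider what could make us read low.

A 1,000 µL injection is large for a 2 mm column. In a salty sample, competing anions could broaden the perchlorate peak and reduce its apparent recovery. But we are injecting reagent water, which has almost no eluting strength, so strongly retained perchlorate focuses at the column head. Our standards have the same matrix and get the same treatment. The secondhand instrument might have a tired suppressor or an inaccurate loop, but calibration absorbs a steady bias, and the independent checks show that it is measuring properly.

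Next we consider the flask. Polypropylene has no appreciable anion-exchange capacity, and sodium perchlorate is very soluble, so a hidden reservoir that survives five rinses and an overnight soak is implausible. Perchlorate is also nonvolatile and stable under these conditions, so we won't have lost it overnight. The plastic could leach something that coelutes, but that would add conductivity signal and make the flask look dirtier. Injector carryover would act in the same direction, and the blanks cover it.

Finally, we probably do have a little residual perchlorate, but our rule allows that. It asks whether the overnight water contains under 1 µg/L, which is precisely what we measured.

The risk of a false pass is small, and the flask can go back into service without further testing.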